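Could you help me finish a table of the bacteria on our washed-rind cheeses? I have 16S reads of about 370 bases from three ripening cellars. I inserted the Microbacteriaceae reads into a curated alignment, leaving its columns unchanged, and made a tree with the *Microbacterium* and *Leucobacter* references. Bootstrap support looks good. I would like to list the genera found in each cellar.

Your reference columns stayed unchanged, so any errors in them also entered the bootstrap replicates. Among close genera, a few misaligned bases can mislead. Add long sequences from cultured members of all neighbouring genera, including *Agrococcus*, since absent genera cannot expose wrong labels. Delete the gaps and realign everything, references included, with MAFFT. Compare full-length trees with trees restricted to your 370 bases, and list a genus only where support survives both. Otherwise, give the family and database label. This problem is known from freshwater Comamonadaceae, so your original assignments may hold.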